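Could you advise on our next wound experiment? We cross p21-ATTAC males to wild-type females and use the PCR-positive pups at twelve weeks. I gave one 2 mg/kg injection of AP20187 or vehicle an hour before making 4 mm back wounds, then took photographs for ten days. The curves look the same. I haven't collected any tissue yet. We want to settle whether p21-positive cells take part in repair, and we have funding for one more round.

Most people would first move the injection later, to give senescent cells time to accumulate. That is likely to produce another null. Skin holds a reserve of p21 mRNA, the protein appears at the wound edge within 1.5–3 hours, and the cells matter most early.

Your cross is the stronger suspect. All its carriers are heterozygous, and a dose that delays closure in homozygotes can do nothing detectable in them, probably because caspase levels are too low. Keep your regimen and change the genotype.

1. Intercross carriers. A quarter of the pups will be homozygous, so obtaining 24 takes about 96 pups. A homozygote paired with a heterozygote gives half, and two homozygotes give all.

2. Genotype by genomic qPCR. Subtract the reference gene Ct from the transgene Ct, then subtract the same difference for a known heterozygote to get ΔΔCt. Homozygotes have 2^(−ΔΔCt) close to two.

3. Assign homozygotes to drug or vehicle shortly before wounding. Include drug-treated wild types and, ideally, heterozygous siblings. If you want to test timing, inject a separate cohort on day 3.

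4. Take daily photographs, express area relative to day 0, and specify days 1–3 as the main comparison. Measure epidermal tongue length in early sections too.

5. Harvest some wounds at about 24 hours and stain for p21 protein, since even intact skin contains the mRNA. Count dermis and epidermis separately, as unaffected keratinocytes could conceal dermal killing. Credit any effect only to the cells you actually removed.

6. Seek independent support with the p21 inhibitor UC2288 at 10 mg/kg, comparing days 0–2 with days 3–5.

The case for homozygotes rests on few animals from one line, and reports from other labs are mixed, so let your depletion counts decide. Heterozygotes might respond to higher or repeated doses, and aged or chronic wounds may follow a different timetable.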